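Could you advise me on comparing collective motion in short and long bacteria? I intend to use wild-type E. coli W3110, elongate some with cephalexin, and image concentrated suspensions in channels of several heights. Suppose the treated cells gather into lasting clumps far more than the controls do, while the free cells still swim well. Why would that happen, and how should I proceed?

Cephalexin can strongly increase clumping in this strain; that much is familiar from practice. The reason is unsettled. Antigen 43 mediates W3110's ordinary clumping, but its part in the increase is untested. An altered envelope or lysis of a few cells could also be responsible, and seeing clumps won't distinguish these possibilities. In any case, your comparison would mix stickiness with length.

Move both groups to Δflu, which lacks Antigen 43. It has a record of working here, though no head-to-head clumping comparison with the treated parent. Grow it in tryptone broth at 34 °C to OD600 0.7, adding 0.01% cephalexin to the long group an hour before harvest.

Wash the groups alike, match them at your greatest volume fraction, and look for clusters that hold together throughout the imaging period, however good the swimming is. If some remain, try debris removal or another way to elongate cells.

Once both are dispersed, compare at equal volume fraction and height. Expect no difference at 8 µm, and accept weaker motion from long cells at 30 to 50 µm as a real length effect.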